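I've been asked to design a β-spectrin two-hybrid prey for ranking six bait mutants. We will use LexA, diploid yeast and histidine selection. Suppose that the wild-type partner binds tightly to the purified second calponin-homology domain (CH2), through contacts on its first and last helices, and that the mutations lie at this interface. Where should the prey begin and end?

My instinct is to clone the annotated domain, which means accepting everything inside someone else's boundaries. A passenger segment can spoil an otherwise capable fragment. On yeast, for instance, a receptor's annotated outer region can display poorly until a short hydrophobic stretch, probably aggregation-prone, is trimmed.

Spectrin has such a segment: CH2's first helix suppresses paralemmin-1 binding, probably by masking, so that partner calls for a cut inside the domain. For trimming to help, though, the site must survive without the helix and be hindered by it. My partner already binds intact CH2 tightly, and the helix supplies contacts. Cutting it would remove part of what I'm measuring.

I'll clone CH2 whole, at its normal boundaries. I'll check expression, include empty-vector controls, and rank the mutants beside wild type on a series of the growth inhibitor 3-aminotriazole.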